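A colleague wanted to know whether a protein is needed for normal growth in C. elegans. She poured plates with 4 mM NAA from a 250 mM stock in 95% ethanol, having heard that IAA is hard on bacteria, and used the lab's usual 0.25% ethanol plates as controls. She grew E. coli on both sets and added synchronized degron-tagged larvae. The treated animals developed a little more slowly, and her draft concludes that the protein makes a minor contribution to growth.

The conclusion is premature, chiefly because choosing NAA did not secure equal food. At 4 mM, either free acid from ethanol can support poorer lawns than the potassium salt, K-NAA, from water. The delay could therefore reflect nutrition. It could also understate the protein's role, since a target can give a mild defect on one auxin and a severe one on another. She should proceed as follows.

1. Make 250 mM K-NAA in water and keep it at 4°C. Add it to agar cooled to about 50°C, at 4 mL per liter for 1 mM or 16 mL for 4 mM. Pour IAA plates alongside.

2. Correct the controls. Final ethanol equals stock ethanol percentage times final auxin concentration divided by stock concentration. Her treated plates held 1.52%, about six times her control, and 1 mM plates would hold 0.38%. K-NAA needs only plain plates.

3. Seed plain, solvent and auxin plates identically, and compare lawns before adding worms. The evidence favoring K-NAA is thin and may not extend to low doses or other bacteria. Including K-NAA with matched ethanol will help separate solvent from chemical form. If lawns differ, reduce the dose, use K-NAA or provide equal amounts of concentrated food.

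4. Begin at 1 mM and image the target at 0, 30, 60 and 120 minutes. Divide background-subtracted fluorescence in the relevant cells by the untreated mean, avoiding whole-animal values, which include gut autofluorescence. Go higher only if depletion is inadequate.

5. Compare untreated animals with and without TIR1, because the receptor alone can remove a substantial share of some targets.

6. Pilot the growth assay itself on both K-NAA and IAA, with their solvent controls and untagged animals. Neither is consistently better, and rapid depletion on both does not guarantee matching phenotypes. She needs this comparison before calling the contribution minor.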